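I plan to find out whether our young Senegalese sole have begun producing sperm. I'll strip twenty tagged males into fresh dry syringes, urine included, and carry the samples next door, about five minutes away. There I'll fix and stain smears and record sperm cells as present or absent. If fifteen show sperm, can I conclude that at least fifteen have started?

Yes, once we have considered that walk. Live material left in an unstabilised mixture keeps changing, so a later measurement can miss what was there originally. In sole milt, urine probably triggers swimming too early, and a few minutes without dilution reduce motility and storage life. People who need those properties draw milt straight into a syringe already holding extender.

For this to mislead you, however, your result would have to depend on the sperm still working. You are recording whether cells exist, on slides where fixation has killed them all anyway. Exhausted sperm are still recognisable, and urine cannot create sperm in a fish that makes none.

Collect dry as planned, make your smears, and report that at least fifteen of the twenty are producing sperm.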